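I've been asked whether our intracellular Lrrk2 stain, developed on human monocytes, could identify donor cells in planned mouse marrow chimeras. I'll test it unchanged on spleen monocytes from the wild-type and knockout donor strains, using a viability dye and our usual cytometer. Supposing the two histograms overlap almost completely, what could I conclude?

This is a test tuned on a rich source and applied to a poorer one. Such tests can make a modest amount look like nothing, which misleads whenever a blank is read as absence. Cultured mouse macrophages have about a fifth of the human LRRK2 level, and that is probably why wild-type cells can resemble knockouts despite a good antibody. To study the protein itself by flow, I'd want Lrrk2 BAC transgenics.

But my question is only whether this stain tells these two strains apart. Scarcity may well cause the overlap, and the answer would still be no. Transgenics would say nothing about our actual donors.

I'll run the ordinary wild-type and knockout comparison, with matched staining and gates. If they overlap, I'll report that this stain cannot assign donor origin and that the chimeras need a different marker.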